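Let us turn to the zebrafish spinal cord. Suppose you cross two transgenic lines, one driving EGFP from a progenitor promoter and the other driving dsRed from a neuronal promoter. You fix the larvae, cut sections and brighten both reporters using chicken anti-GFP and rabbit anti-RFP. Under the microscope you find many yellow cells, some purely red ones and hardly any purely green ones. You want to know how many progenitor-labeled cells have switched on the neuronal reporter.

Answer "nearly all of them," and you may be assigning a neuronal reporter to cells that never made it. Although EGFP and dsRed are only distant relatives, some rabbit antibodies against RFP bind both. Think through the picture that would give you. Every EGFP cell turns yellow, while cells with dsRed alone stay red. That is just what you saw! Those purely red cells tell you only that dsRed produces no green signal.

So what do you do? Take siblings carrying just the EGFP transgene, and give them identical fixation, antibodies and imaging. Look for red in dim and bright cells alike. If you find it, leave out the anti-RFP. Red that vanishes implicates that primary, while red that remains suggests the secondary, bleed-through or autofluorescence. Replace an offending antibody, and count only once EGFP-only siblings score red-negative and dsRed-only siblings remain detectable.

Many anti-RFP antibodies are specific, and the evidence for this problem is limited to one antibody in cultured cells. Your sibling fish will tell you whether it applies to yours.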